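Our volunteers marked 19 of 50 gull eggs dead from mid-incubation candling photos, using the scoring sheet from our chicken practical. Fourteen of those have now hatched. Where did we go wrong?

Most likely the chicken sheet led your volunteers to score "can't see vessels" as "dead". Gull shells are olive or brown and heavily blotched, which hides the vessels and blood rings that show so well in a pale hen's egg. By mid-incubation a healthy embryo may be just a dark mass below the air cell. A better cue in photos is the air cell's border, seen from the blunt end, which tends to stay sharp in life and blur as dead or infertile contents break down. With at least 14 of 19 calls wrong, don't discard any eggs on those scores, and keep the other five incubating unless they smell or weep.

The photos probably made it worse, since a still loses movement, and light leaking around the egg makes the camera underexpose the contents. Timing may also have contributed. Most gulls take about 23 to 28 days against the chicken's 21, so normal embryos look behind when compared by day number.

To tell these apart, reread the sheets and photos for the 14 that hatched. Dark, featureless eggs point to the shell and criteria, bright halos to the photography, and comments such as "too small" to timing. Check the outcomes of the 31 scored alive too, in case the errors ran both ways. The border cue is unproven in gulls and novices can disagree, so have volunteers rescore it blind and compare with outcomes.

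Next time, score with the egg in hand in a fully dark room, using a bright, cool LED sealed against the blunt end with a black foam collar. Start around days 6 to 8, before the embryo blocks the view, and repeat weekly. Offer three categories: alive, uncertain and probably dead. Score alive for a sharp, smooth border, distinct vessels or movement. Probably dead needs positive evidence, such as a blurred border and stalled growth, on two checks a few days apart, confirmed by someone experienced. Anything unreadable, or blurred before about day 12, is uncertain and stays in.

For those eggs, an Egg Buddy heart monitor can confirm life, although a missing signal doesn't prove death. Otherwise, wait until several days past the due date and open whatever remains. Keep this year's photos, because labelled with age and outcome they will make a much better training sheet.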